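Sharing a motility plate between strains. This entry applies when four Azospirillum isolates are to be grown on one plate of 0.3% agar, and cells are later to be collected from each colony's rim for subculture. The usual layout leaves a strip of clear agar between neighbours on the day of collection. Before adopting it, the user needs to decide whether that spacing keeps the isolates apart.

A visible gap does not establish separation. When Bradyrhizobium diazoefficiens USDA 110 grows as four colonies in soft agar, the clear centre contains some 10⁸ CFU/ml and the strips between neighbours contain more. Even 4 mm outside the colonies there are some 10⁷ CFU/ml, and our money is on swimming as the way those outer cells arrive. We suspect Azospirillum also occupies clear agar, so run a pilot plate.

1. Incubate an uninoculated plate with the pilot, and prepare agar spiked with a known cell number. The first reveals contamination, and the second shows whether the procedure loses cells.
2. On the intended collection day, sample about 16, 8, 4 and 2 mm outside the colonies, then each gap. Move inward and use a fresh tip every time, to avoid carrying cells into sparse regions.
3. Put 100 µl of each sample in 900 µl of sterile water. Vortex for 30 seconds, shake for 10 minutes and vortex for a further 30 seconds to release cells from the gel.
4. As a first stab at counting, plate 20 µl drops in triplicate at total tenfold dilutions from 10⁻² to 10⁻⁶. The range is wide because appearance gives little guide to density. Go to 10⁻⁸ for cloudy samples.
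5. Incubate until colonies are countable. Divide the mean per drop by (0.02 ml × total dilution) to obtain CFU/ml. Include the dilution in step 3, or the answer will be ten times too low.
6. If counts are well above the blank, examine fluorescently tagged cells in place, since carryover also produces colonies.
7. Before interpreting a gap as one isolate killing another, apply live/dead stain and move some gap agar to fresh medium to test for outgrowth.
8. Accept the spacing, within the detection limit, if the gaps match the blank and the spike is recovered well. If the gaps are populated, widen the spacing and retest, or give each isolate its own plate.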